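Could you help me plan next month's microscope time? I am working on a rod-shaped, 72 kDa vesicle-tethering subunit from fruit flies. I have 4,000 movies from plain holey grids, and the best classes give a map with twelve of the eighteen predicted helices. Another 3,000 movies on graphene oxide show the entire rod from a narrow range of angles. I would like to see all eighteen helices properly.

Writing off the plain grids as twelve-helix data could throw away intact rods in exactly your missing orientations.

First, restore their rejected particles and set aside the big truncated classes. Run repeated 2D rounds on everything left, with more classes, in preference to 3D sorting. Save even small classes showing clear helices along the entire rod. If they add angles, refine them with your graphene oxide particles.

This has little precedent, so check your yield before booking. If views are still lacking, pilot 30–35° tilting, which weakens signal yet sometimes works at this size.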